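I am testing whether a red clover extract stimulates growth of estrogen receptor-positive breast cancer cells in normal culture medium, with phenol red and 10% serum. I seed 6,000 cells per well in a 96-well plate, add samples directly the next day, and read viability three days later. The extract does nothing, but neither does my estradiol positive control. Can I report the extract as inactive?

Not until estradiol works. The cells secrete substances that accumulate and suppress its growth effect, so flat readings need not mean inactivity or saturated receptors. Drop to about 1,000 cells per well. After overnight attachment, take off all the medium and immediately add 100 µL of fresh medium containing extract, 1 nM estradiol or matched vehicle. Do this again daily in every well, because adding more sample or medium leaves the suppressors behind. The benefit varies between cell stocks and is untested for extracts, so check it against unchanged wells first.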